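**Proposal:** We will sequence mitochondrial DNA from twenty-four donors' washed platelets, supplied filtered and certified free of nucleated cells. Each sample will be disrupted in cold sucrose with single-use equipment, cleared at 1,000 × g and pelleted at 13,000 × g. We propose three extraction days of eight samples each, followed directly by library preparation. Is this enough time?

**Review:** Carry-over between donors is the obvious worry, but disposable equipment deals with it. I also considered that you identify your product by where it sediments. A position in any separation can conceal something unexpected, as when a sugar-laden protein fragment migrates slowly enough to be taken for the complete chain.

With moth thorax, nuclear DNA persists beyond 1,000 × g, perhaps in small or broken nuclei, and leaves a 6,000 × g pellet unenriched. Such work needs time to tune a discarding spin before the final collection. That problem requires nuclei in the starting material, however. Platelets have none, and yours come without nucleated companions. There is no intermediate spin to optimise, so keep the two spins and book the three days.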